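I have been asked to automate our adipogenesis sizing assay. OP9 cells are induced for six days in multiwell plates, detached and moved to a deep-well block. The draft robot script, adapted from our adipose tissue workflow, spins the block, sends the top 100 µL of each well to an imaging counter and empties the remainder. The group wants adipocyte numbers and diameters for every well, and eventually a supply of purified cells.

My first concern is the aspiration height, because it assumes the adipocytes rise. At this stage I should expect OP9 to settle together, from 7 µm cells up to about 40 µm, many exceeding 35 µm. The robot could send them all to waste and report failed differentiation.

I can't borrow a height from another culture either. Ear mesenchymal, C3H10T1/2 and human marrow cultures can produce floaters, and there is no established explanation for the difference.

I'll disable the waste step and pilot a few wells. From each I'll image a mixed, unspun sample, then the surface, middle and resuspended pellet after a gentle spin. A nuclear stain will distinguish cells from oil, and I'll score maturity by diameter and droplet appearance together.

Support for pelleting is qualitative, so I need volume-corrected counts above 30 µm to match between pellet and unspun sample before anything gets emptied. A shortfall means searching higher up and checking for oil from burst cells.

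For purification, I'll wash a floating layer if I get one. More likely I'll need gentle size sorting through a calibrated micropillar array.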